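When listeners label a single pitch sweep "up" or "down", they answer shallow sweeps partly by overall pitch height. This happens in children and adults, with normal hearing or cochlear implants, judging 300-ms harmonic sweeps. As a sweep's lowest (base) fundamental frequency (F0) goes from 100 to 150 Hz across trials, accuracy improves for rises and worsens for falls by roughly 40 percentage points in adults and 15–30 in children, against 5 or less in an odd-one-out task. The usual precautions, giving rises and falls identical F0 ranges and randomly varying (roving) the base, make height uninformative, but listeners still use it, so scores mix direction sensitivity with bias.

The base-F0 effect fades above about 8 semitones/s. However, implant users, and to a lesser extent hearing children, often call steep falls "up". They may be following those sweeps' higher average F0, but this is unproven; they could instead call any very wide or fast change "up".

Unless listeners must name direction, use odd-one-out: play a reference, then two sweeps, one reversed, and ask which differs. Give all three 300-ms sweeps one F0 range, with 300-ms gaps, a 100–150 Hz base rove between trials and a ±3 dB level rove per sweep. This largely removes both biases, though implanted adults may keep some bias at steep rates, and an oddly loud or soft sweep may attract choices.

Read thresholds at d′ = 0.77, where both tasks give similar values. This largely sidesteps the steep-fall errors without removing them. Up/down thresholds become less reliable above d′ = 1.5.

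Implanted children's thresholds vary widely around 30 semitones/s, against about 5 in hearing children. One workable recipe for implanted children is practice at 128 semitones/s until 80% of 20 trials are correct; otherwise try 256, and stop if that fails. Then test doubling rates from 2 to 128 semitones/s, with ten trials per rate and direction, adjusting the range afterwards. Separate Weibull fits for rises and falls, with Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses, are workable, though not known to beat tighter priors and unable to follow declining accuracy.

For speech, other durations or other roves, allow for both biases. For up/down, keep rise and fall ranges identical and pilot about 140 trials per listener. Plot "up" answers against base F0, pooling several hundred shallow trials across listeners, and accuracy against rate for each direction. If there is neither a base-F0 slope nor a decline for steep falls, keep up/down. If either appears, switch to odd-one-out and confirm that it disappears or, if naming direction is essential, read thresholds at d′ = 0.77.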